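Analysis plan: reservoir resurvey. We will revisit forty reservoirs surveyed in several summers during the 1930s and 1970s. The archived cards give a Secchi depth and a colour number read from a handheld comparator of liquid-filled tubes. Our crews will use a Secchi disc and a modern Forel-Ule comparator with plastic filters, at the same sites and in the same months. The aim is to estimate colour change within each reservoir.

Simply subtracting old scores from new could show browning in unchanged reservoirs. An old comparator may have held only Forel classes 1-11, lacking Ule classes 12-21, so class 16 water would have scored at least five too low.

Before outlier screening, we will therefore do the following.

1. We will convert any separately numbered Ule readings and set remaining values outside 1-21 to missing.
2. For each survey year, we will tabulate the maximum and the shares of blanks, 11s and higher classes, both overall and for turbid samples. Our provisional Secchi cutoff is 2 m, adjustable against the modern readings.
3. We will calculate expected Ule counts as n × p, where n counts that year's turbid samples and p is the share of comparable modern samples reaching 12.
4. Campaigns with almost none where many are expected will be excluded whole, whether or not equipment records survive.

We will check exclusions at matched reservoir, season and transparency, and report estimates with and without them. If no historical campaign qualifies, Secchi change becomes the outcome.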